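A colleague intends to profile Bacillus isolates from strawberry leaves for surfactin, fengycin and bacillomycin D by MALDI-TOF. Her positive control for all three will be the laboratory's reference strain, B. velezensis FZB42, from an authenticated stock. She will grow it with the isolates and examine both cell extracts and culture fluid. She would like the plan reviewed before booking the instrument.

The point to check is whether the control is supported by chemistry or merely by its name and genome. Some familiar reference strains carry a lipopeptide cluster without showing the product. B. subtilis 168, for example, would be useless as a surfactin control, and could send her hunting for a fault in a sound extraction.

Her strain, however, is FZB42, and that exact strain has been shown chemically to make surfactin, fengycin and bacillomycin D. It already is the confirmed producer that the experiment requires, for every compound she is seeking. She can follow the ordinary procedure.

1. Inoculate FZB42 and the leaf isolates into the same batch of Landy medium and incubate at 30°C.
2. Sample each flask at 24 hours and again at 72 hours, separating cells from supernatant and keeping both.
3. Transfer a loop of cells to 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid. Vortex for 15 minutes, centrifuge and retain the liquid.
4. Apply extracts and supernatants to separate target positions with cyano-hydroxycinnamic acid matrix. Collect spectra from m/z 400 to 3500 in positive reflector mode.
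5. Locate the three product families in the FZB42 samples, then look for them in the isolates. Verify assignments by fragmentation, particularly for surfactin and bacillomycin D, whose peaks occupy overlapping mass ranges.
6. Annotate each isolate from its own spectra. Where FZB42 shows a compound and an isolate lacks it in both fractions at both times, enter that compound as undetected under the conditions used.

Her design already includes parallel growth of the control and measurement of both fractions, and an extra producer would add work without answering a new question. The plan is approved as written, and she should book the instrument with FZB42 as her single positive control.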